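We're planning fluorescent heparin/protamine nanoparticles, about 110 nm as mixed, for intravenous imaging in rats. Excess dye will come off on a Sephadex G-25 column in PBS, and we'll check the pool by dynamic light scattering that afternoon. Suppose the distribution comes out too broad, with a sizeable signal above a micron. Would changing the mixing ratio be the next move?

Best answer: Before reformulating, notice that you would be judging an electrostatic complex after a separation step. Separations aren't necessarily passive. Particles that repel each other adequately in their original liquid may stick when salt screens their charge and they are crowded against a solid.

Your G-25 bed and PBS could do that, in which case you might discard one good mixing ratio after another. Light scattering would also exaggerate the damage, because a small mass of large objects gives a big signal.

Similar desalting on PD-10 columns can give siRNA/polycation particles a micron-scale population, probably for those reasons. There, a 0.22 µm PVDF filter restores an injectable distribution at about 80% recovery. That knowledge comes from one platform, so test it on yours. Size one batch before the column, after it, and after filtering the pool. Large material that first appears in the eluate implicates the cleanup. Provided your main population stays well below the pore size, aim for one peak and a polydispersity index below about 0.3, and confirm recovery and heparin retention. If it passes, filter routinely and set each dose from the filtrate's measured concentration.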